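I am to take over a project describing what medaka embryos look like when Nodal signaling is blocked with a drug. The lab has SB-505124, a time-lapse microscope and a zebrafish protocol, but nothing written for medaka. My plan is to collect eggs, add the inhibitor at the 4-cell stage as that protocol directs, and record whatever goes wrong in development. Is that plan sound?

A rushed run could leave me with wells of debris and a report that mistakes them for the Nodal phenotype. Medaka given a Nodal inhibitor before blastula can disintegrate. That rests on little evidence, all from the Cab strain, and nobody knows whether the embryos' age, the amount of drug or the solvent is responsible. I can expect a pathway's phenotype to cross species more readily than a dosing schedule, so my start time has to change.

I will separate the eggs with forceps and put them in 24-well plates at 28 °C. The medium is 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Then comes the part that matters most, which is waiting until stage 11, the blastula. Only then will I add SB-505124 to 7.5 µM, giving control siblings the same amount of solvent.

I will take a frame every 5 minutes from 8 to 45 hours after fertilization, because scoring is unreliable before late segmentation. I should see missing somites, severe central nervous system defects and, often, cyclopia. My write-up must say that any signaling before blastula went uninhibited, and it must not call the treatment optimal or the block complete.

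What if the project later needs those first hours? I would split siblings four ways, giving 7.5 µM drug or matched solvent from the 4-cell stage or stage 11, and score survival and defects at 45 hours. Dead controls would send me back to my solvent or handling. If only the early drug group died, I would stay with blastula or try less drug. If both drug groups lived and showed the expected defects, I could use either start.

For now I only need to describe the phenotype, and a few hours' wait is cheaper than a lost clutch. I will dose at stage 11.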